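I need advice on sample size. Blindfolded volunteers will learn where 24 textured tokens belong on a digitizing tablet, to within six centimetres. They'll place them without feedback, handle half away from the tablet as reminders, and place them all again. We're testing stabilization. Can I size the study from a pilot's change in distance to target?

A power calculation inherits the blind spots of its outcome, and yours follows training that tolerates sizeable, consistent misses. When responses start off target, they can shift considerably with little change in the size of the miss.

A token four centimetres off that moves three sideways gains just one centimetre of error. Handling would probably reinforce the volunteer's own position for it, so your pilot could understate stabilization and make the study look unaffordable. Such offsets persist in visual tasks, but touch needs checking.

Have the pilot record coordinates, and compute the gap between each token's two placements, omitting likely initial guesses. Pool the conditions and see whether that gap averages less than final error for most volunteers. If so, make it primary and keep accuracy secondary. Otherwise use error. Then calculate your sample from the chosen score's variability and the smallest reminder effect you care about, without assuming that you'll need fewer people.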